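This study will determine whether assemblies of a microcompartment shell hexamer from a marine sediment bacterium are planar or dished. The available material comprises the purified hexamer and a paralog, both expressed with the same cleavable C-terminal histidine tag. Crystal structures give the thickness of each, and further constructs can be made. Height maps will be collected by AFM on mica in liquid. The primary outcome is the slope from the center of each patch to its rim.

Shape will be measured on protein that retains its tag and linker, at pH 6.5 without divalent cations. The partly protonated tag should anchor the sheet to negative mica while leaving it free to bend. Cleavage can eliminate adsorption, and compensating with magnesium and heavier loading can yield flat sheets that hide curvature. Such preparations will be used only for lattice packing.

**Acquisition.** The tagged face will be identified from the structure and provisionally treated as the underside. About 50–100 ng will be deposited in MES, with loading adjusted in small increments to leave bare mica between islands. Failed adsorption will prompt a change to pH 6.0 or a modest protein increase before any magnesium is tried. Repeated scans will follow assembly for up to about an hour, with incubation time and monovalent salt adjusted as required. Glutaraldehyde will be omitted because it can disrupt sheets.

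**Attachment.** Heights will be referenced to adjacent mica and compared with crystallographic thickness. An excess on the order of a nanometer will be considered consistent with tethering, while a near match will suggest direct contact.

**Outcome.** Cross-sections through individual patches will give slope as arctan(rim rise / horizontal distance), with both quantities measured from center to rim. Frames recorded minutes apart will not be averaged, because patches reorganize. Unresolved subunits will not be grounds for exclusion, since curved patches can image poorly.

**Alternative explanations.** Relief much smaller than one protein thickness will count against stacking, and dishing in isolated islands will count against crowding. Tag effects will be assessed by testing whether dishing persists with a changed linker or a short lysine tag, and whether the identically tagged paralog remains flat.

**Limits.** Flattening by adhesion is a likely but unproven mechanism, drawn from one protein family. Some proteins remain planar when tethered, so either outcome is possible. Any dishing will be reported as behavior on mica, without assuming that it occurs in cells.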